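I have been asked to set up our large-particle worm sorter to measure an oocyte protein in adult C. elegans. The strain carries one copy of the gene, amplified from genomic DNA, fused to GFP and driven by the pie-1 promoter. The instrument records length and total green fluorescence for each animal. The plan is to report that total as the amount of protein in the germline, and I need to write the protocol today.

The sorter adds up light from every tissue, so I need to know which tissues contribute. The promoter cannot settle that. Our insert kept its introns, and these may contain GATA-factor sites that drive intestinal expression even when the protein is supposedly oocyte-specific. How often or how strongly this happens is not established, so I have to measure it.

I will list the native sequence we retained and scan both intron strands, treating any matches only as leads. Before sorting, I will image whole animals with an exposure long enough to show dim tissues, alongside untagged adults of the same age. I will subtract the untagged mean gut intensity and compare the remainder with the variation among those controls. A GFP-specific excess that recurs in an independent insertion is probably real.

Subtracting an untagged blank on the sorter would remove autofluorescence but leave any intestinal GFP in my supposed germline total. If I find some, I will rebuild from cDNA with synthetic introns and image that strain before using it.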